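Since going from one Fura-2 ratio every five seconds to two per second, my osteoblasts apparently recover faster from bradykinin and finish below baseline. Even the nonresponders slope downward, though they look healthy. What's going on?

This is most likely photobleaching, since you are now delivering ten times as much UV per minute. Ratioing doesn't fully cancel it, because the 340 and 380 signals can fade at different rates. Background also becomes a larger share of the signal, and Fura-2 photoproducts don't report calcium normally. The resulting drift would explain the faster recovery, the undershoot and the sloping nonresponders, even in healthy cells.

To confirm it, record unstimulated cells at the fast rate, then move to an unexposed field. If that field is still bright with a normal ratio, light is responsible. If it has faded too, suspect dye leakage and try 1 to 2.5 mM probenecid or a cooler bath. Check also that your analysis uses real timestamps and subtracts background from each channel.

For existing recordings, fit D(t) = a × exp(−bt) to the field-averaged ratio before bradykinin only, since calcium may still be raised at the end. Extrapolate it, multiply each cell's ratio by D(0)/D(t), then remeasure baseline, peak and recovery. The nonresponders should now stay flat throughout.

For the next run, cut the light per ratio about tenfold with a neutral density filter or shorter exposures, recover signal with 2 × 2 or 4 × 4 binning, and close the shutter between frames. If that is too noisy, one ratio every one to two seconds is usually enough for bradykinin. Keep the rate and illumination constant within a recording so the baseline fit still applies.

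Aim for a flat vehicle trace over the full recording. I would repeat the recovery measurements wherever the baseline was very short or spontaneously active, or the corrected nonresponders still slope.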